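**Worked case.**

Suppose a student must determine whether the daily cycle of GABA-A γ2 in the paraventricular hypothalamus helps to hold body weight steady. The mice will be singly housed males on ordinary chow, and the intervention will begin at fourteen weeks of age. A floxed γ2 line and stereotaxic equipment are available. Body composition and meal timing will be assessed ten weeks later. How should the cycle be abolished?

Whatever is chosen must act continuously for a long time. Harm to cells builds with exposure, and once they are lost, the experiment measures their absence while appearing to measure the intended change. Cerebellar interneurons filled with a virally delivered calcium indicator illustrate the timing problem: they can be ready to image within days and degenerate, for unknown reasons, before the usual three-week wait ends.

Simple deletion would expose the student's neurons to ten weeks of weakened inhibition. In adults, it can give convincing disinhibition at four weeks and then kill the cells by eight to twelve, probably through excitotoxicity. Since lesions here cause obesity, the cycle would be blamed for weight that cell loss could explain.

The solution is to hold γ2 constant. Breed the floxed line to carry a Cre-activated constitutive copy, and inject Cre in adulthood, because developmental replacement leaves weight and rhythms unchanged. Confirm level, near-normal protein across four daily time points, and preserved inhibitory currents that match by day and night. Finally, verify survival through week ten with cleaved caspase-3 staining and neuron counts independent of the viral marker.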